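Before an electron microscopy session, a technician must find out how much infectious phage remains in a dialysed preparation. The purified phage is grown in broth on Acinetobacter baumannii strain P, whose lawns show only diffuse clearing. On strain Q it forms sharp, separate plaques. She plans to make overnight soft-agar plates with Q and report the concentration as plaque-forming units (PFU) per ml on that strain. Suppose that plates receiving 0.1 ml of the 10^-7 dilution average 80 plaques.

**1. When does a lawn give the wrong impression of a phage, and is this such an occasion?**

Lawns mislead when a lack of plaques is taken to mean that a strain cannot be infected. Some phages of A. baumannii multiply in liquid on strains that never show plaques. A resistance call therefore has to wait for a controlled three-day passage in broth, read out on an indicator, meaning a strain that gives countable plaques.

The technician is making no resistance call. She is counting on Q, which already gives discrete plaques and is therefore both a host and a suitable indicator. The indicator need not be the strain used to grow the stock, so the diffuse clearing on P is no obstacle.

**2. How should she carry out the count?**

She should grow Q in LB and make tenfold dilutions of the preparation in phage buffer, changing tips at each step. For each dilution to be plated, she mixes 0.1 ml with about 0.1 ml of culture, adds about 3 ml of molten soft agar cooled to roughly 45–50°C, and pours it over an LB plate. She prepares replicate plates and the usual lawn without phage. Once the agar sets, she incubates the plates overnight at 37°C. She then counts a dilution with well-separated plaques, ideally about 30 to 300 per plate, and averages the replicates.

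**3. What should she report, and is any further culture needed?**

The titre is the mean count divided by the product of the plated volume and the dilution. With the supposed figures, that is 80 ÷ (0.1 ml × 10^-7), or 8 × 10^9 PFU/ml. Passaging the sample first would change the very concentration she wants to measure. She should report 8 × 10^9 PFU/ml on Q and proceed to the microscope.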